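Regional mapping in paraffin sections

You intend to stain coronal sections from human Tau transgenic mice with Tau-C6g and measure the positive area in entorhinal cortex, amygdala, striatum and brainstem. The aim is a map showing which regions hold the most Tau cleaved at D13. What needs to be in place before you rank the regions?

Problem: Tau-C6g also stains paraffin sections of wild-type mouse brain, whose Tau reportedly lacks its epitope. Your map could therefore show something other than cleavage.

Action: Stain wild-type sections of each region alongside, after correcting any background seen without primary antibody. They must be blank. The transgenic signal must also vanish after preadsorption with Caspase-6-digested Tau and survive preadsorption with undigested Tau. A negative denaturing blot settles nothing, because detection is established only for digested recombinant Tau.

Decision: Rank the regions if every control passes. Otherwise, map cleavage by another method.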